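If adding a matrix-digesting enzyme to an antibiotic leaves a biofilm's colony count unchanged, a hasty reader concludes that it did nothing. Yet the enzyme can split bacterial clumps, each formerly worth one colony. This probably lifts the count and can conceal extra killing.

Yeast that cannot cut the wall between mother and daughter cause a related error. In rich broth they remain in chains, which a cytometer logs as single, overly bright events. Both methods count pieces, however many cells each contains.

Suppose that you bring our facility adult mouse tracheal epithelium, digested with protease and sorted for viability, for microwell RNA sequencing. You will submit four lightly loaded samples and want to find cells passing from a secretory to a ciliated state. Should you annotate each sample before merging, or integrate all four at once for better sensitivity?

A microwell also captures pieces. Secretory and ciliated cells are sealed side by side in the airway, and a surviving pair would look like the transition you want. Integration could then blend such pairs with real transitional cells, exaggerating their abundance.

We advise starting sample by sample. In droplet data from epithelia, doublet estimates can reach roughly 30% despite sorting, probably because junctions outlast digestion. We suspect the same risk in microwells, whose loading-based rates also count only coincidences.

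Build a synthetic doublet by averaging the secretory and ciliated mean profiles. Remove a mixed cluster as putative doublets if it correlates with this at 0.99 or more, has more UMIs and genes than both parents, attracts DoubletFinder calls and has no markers of its own. Keep clusters with distinctive markers or ordinary counts, and then integrate.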